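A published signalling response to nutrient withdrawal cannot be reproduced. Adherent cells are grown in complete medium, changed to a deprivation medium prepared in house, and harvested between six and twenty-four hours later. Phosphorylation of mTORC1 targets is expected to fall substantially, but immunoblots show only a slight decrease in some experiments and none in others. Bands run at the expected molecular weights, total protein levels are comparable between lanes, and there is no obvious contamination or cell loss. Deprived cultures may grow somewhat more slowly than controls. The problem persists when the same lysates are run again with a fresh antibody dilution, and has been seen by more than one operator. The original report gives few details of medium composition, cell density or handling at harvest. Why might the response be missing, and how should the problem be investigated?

Most likely the cells are not fully deprived. Ordinary serum supplies amino acids and glucose, and residual medium adds more. Check the recipe and every supplement, use dialysed serum, and rinse twice with warm deprivation medium. If the recipe replaces glucose with galactose, omit the galactose and check that phospho-ACC, an AMPK readout, rises. In some cells, galactose sustains enough respiration to keep AMPK off and mTORC1 on.

The next suspect is timing. Amino acid withdrawal usually suppresses mTORC1 within an hour, but autophagy then releases amino acids and signalling can recover by six hours. Harvesting can also erase the difference, since nutrients restore phosphorylation within minutes and lengthy PBS washes starve the controls. Use cultures at 60 to 70% confluence, rinse once in ice-cold PBS, and lyse on the plate with phosphatase inhibitors.

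One experiment should separate these possibilities. Compare deprivation medium containing ordinary or dialysed serum at 0.5, 1, 2, 6 and 24 hours, with matched nutrient-replete controls. Include an hour of 250 nM Torin 1 and an hour without any amino acids or serum. Blot for S6K1 phospho-Thr389, which responds faster than phospho-S6.

A fall only with dialysed serum implicates serum nutrients, while an early fall that rebounds implicates timing. If Torin fails, examine antibody specificity. If only Torin and complete starvation work, remake the medium from a commercial deficient base. Should that fail too, your line may be insensitive to that nutrient, so ask the authors for their cells and exact protocol.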